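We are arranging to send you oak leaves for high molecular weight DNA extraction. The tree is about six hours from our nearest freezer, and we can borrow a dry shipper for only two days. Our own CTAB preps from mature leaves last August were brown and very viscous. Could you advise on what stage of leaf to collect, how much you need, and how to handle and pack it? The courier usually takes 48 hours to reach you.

Please collect young, newly expanded leaves in spring, while they are still soft and pale green. Your brown, viscous preps most likely contained oxidised tannins and polysaccharides, which are more troublesome in mature leaves. Use the dry shipper only for the collecting trip and send the samples on dry ice, since the courier alone would use up your loan.

1. If you can, cover a few shoots with breathable, lightproof cloth for 24 to 48 hours beforehand to reduce starch, avoiding branches in hot sun.
2. Have the shipper fully charged before your loan starts, as this can take a day.
3. Collect about 10 g from the one tree, which allows for several attempts. Avoid galls, mildew and insect damage, rinse off any dirt and blot thoroughly dry.
4. Remove the stalks and divide the leaves into labelled foil packets of 1 to 2 g. Put them in the shipper within minutes of picking, checking beforehand that they fit its canister.
5. Transfer them to a -80°C freezer and keep half as a backup. They must never thaw, because that rapidly browns the tissue and degrades the DNA.
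6. Bury the bagged packets in about 10 kg of dry ice in a thick, vented polystyrene box, enough to cover a delay. Declare the dry ice, check whether plant health paperwork is needed, and send on a Monday with the tracking number emailed to us.

If the shipper falls through, freeze the packets in dry ice at the tree. Alternatively, bring back leafy twigs in a cool box with damp paper and freeze the leaves that day. Please avoid silica gel or ethanol, which tend to give shorter DNA.

If you have missed spring, look for a second flush in summer, or cut twigs in late winter and let them leaf out in water indoors. Should mature leaves be the only option, send 20 g so we can isolate nuclei first.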